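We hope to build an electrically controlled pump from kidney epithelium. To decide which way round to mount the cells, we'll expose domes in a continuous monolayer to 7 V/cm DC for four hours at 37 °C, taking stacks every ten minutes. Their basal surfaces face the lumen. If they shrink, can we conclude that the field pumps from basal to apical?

Your gauge is part of a living sheet that can respond to the field in other ways. When one input both drives flow and disturbs the vessel, the disturbance can outweigh the flow. Kidney monolayers crawl in such fields, which probably damages the dome's rim, so you could base your pump on a direction that transport never took.

Shrinkage wouldn't justify that conclusion, because domes inflate once the crawling is stopped. Cysts of opposite polarity inflate too, which provisionally suggests that filling doesn't depend on orientation. Find the dose of the PI3K inhibitor LY294002 that just halts flat sheets, about 25 µM. Apply it an hour beforehand and throughout, and track the cells around every dome. Read the direction only from domes in motionless regions, against drug-treated shams.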